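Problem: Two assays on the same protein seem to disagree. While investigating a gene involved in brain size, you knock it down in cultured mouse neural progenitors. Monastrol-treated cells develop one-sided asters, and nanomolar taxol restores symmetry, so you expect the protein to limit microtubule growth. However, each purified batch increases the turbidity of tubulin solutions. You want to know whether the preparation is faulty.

**Possible cause:** Both observations may be correct. Taxol-correctable asymmetry can follow the loss of a protein that builds microtubules, so it gives no reason to discard the preparation. Repeating the rescue will not settle the matter.

**Remedy:** Examine the turbid sample under a microscope to distinguish filaments from aggregates, and include buffer and BSA controls.

Then obtain a cellular result that shows direction. Place knockdown and control progenitors on ice for one hour, return them to warm medium, and measure prometaphase spindle volumes over time. Fix one sample before warming to account for remnants.

To assess stabilisation, assemble 12 µM tubulin for an hour with up to 5 µM protein and no taxol. After 30 minutes of chilling and a cold spin, compare pellet/(pellet + supernatant) with buffer alone.

**Interpretation:** If the protein generates microtubules and its loss delays regrowth, report an assembly promoter. Statements about plus-end speed require mitotic EB3 tracking.

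**Limits:** Support for this explanation is sparse and varies among groups. Accept it for your progenitors only if these checks bear it out.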